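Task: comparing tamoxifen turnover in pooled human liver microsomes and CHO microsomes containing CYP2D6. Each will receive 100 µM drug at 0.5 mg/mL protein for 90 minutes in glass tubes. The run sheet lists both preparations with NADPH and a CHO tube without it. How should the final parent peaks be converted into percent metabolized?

Problem: Liver microsomes lose roughly half this dose without NADPH, and CHO microsomes lose much less. Subtracting the CHO control can therefore create all the apparent liver metabolism.

Fix: Incubate both preparations with and without NADPH, a practice in use but not benchmarked against shared controls. Within each, calculate 100 × (parent without NADPH − parent with NADPH) / parent added. Share a control only after showing that recoveries match. If you have only the CHO control and no metabolite data, report liver parent recovery and withhold even a provisional turnover figure.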